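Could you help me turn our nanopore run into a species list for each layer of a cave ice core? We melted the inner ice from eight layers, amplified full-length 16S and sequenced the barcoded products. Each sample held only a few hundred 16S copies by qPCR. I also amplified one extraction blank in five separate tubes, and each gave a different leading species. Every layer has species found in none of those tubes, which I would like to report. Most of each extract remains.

Go back to the extracts and run independent replicate PCRs for every layer. Reagent contaminants at roughly a copy per reaction or less are distributed by luck during pipetting, whichever sequencer follows. A species can therefore miss all five blank tubes and still come from your reagents.

1. Set up, for example, three reactions per extract, with separate barcodes and replicated blanks alongside. Resequencing an existing product would merely reproduce its accidents.
2. Process all libraries identically, removing tiny clusters.
3. Keep species that recur across a layer's replicates and that the controls do not explain.
4. Leave sporadic detections unresolved. At your loads they may be the majority, and some will be real but rare.

Had your blanks shared a dominant contaminant, its abundance within each layer could have served as a benchmark. You would accept species above it, omit those below a fifth of it, and call the rest likely if absent from blanks. Your blanks disagree, so you must rely on replication.

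Contamination introduced during coring can also replicate, so assessing it requires separate collection controls.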